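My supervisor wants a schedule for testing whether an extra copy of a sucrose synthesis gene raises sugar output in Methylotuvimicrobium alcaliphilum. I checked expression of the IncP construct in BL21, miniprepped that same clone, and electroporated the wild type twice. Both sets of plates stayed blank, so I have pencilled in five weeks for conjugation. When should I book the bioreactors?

Hold the booking until you have tried a new DNA preparation, since you may not need those five weeks. BL21 retains Dam methylation but naturally lacks Dcm, and plasmid without Dcm marks can fail completely in this recipient.

Spend a few days moving the construct into TOP10 or DH10B, both Dam⁺ Dcm⁺, and purifying it again. Electroporate it beside a known replicating vector from that host and a sample without DNA. Include your old miniprep too, because the warning about BL21 is inferred from its genotype and rests on thin evidence. Start with overnight antibiotic-free recovery. Over about three attempts, calculate colonies / (micrograms of DNA × fraction plated). If only the known vector works, examine your construct and its preparation.

Meanwhile, ask around for a strain cured of the native plasmid. That plasmid seems to compete with IncP vectors, so conjugation into the wild type could disappoint as well. Curing helps conjugation and might help electroporation. If you use that background, use it for your empty-vector sugar control too.

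Book the reactors once PCR confirms transformants.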